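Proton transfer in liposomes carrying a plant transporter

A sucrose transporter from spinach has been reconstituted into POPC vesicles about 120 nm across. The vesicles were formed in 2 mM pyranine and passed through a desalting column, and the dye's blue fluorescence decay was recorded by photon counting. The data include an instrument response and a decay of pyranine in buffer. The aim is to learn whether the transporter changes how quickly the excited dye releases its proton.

The proper baseline is dye-loaded, protein-free vesicles. Pyranine transfers its proton at about 9 ns⁻¹ in water, but encapsulation alone can roughly halve that rate, so a comparison with buffer could credit the transporter with a false effect. Although the lumen is wide and the dye hydrophilic, millimolar dye faces tens of millimolar inner-leaflet lipid and probably interacts with it.

Gel-filter both preparations shortly before measuring, because external dye hides the slowdown. Match buffer and pH, excite near 400 nm and detect at 440–470 nm. Fit the initial decay with the instrument response included, starting at 5 ns⁻¹ and allowing 2–12 ns⁻¹. Treat the recombination tail separately. Free dye and unfiltered vesicles should both decay quickly. If filtered vesicles do too, check for leakage or incomplete filtration.

The starting value rests on limited evidence, so measure your own baseline. Even an unchanged decay does not exclude an effect at the membrane surface, since trapped dye can miss such changes. That question requires a lipid-tethered probe.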